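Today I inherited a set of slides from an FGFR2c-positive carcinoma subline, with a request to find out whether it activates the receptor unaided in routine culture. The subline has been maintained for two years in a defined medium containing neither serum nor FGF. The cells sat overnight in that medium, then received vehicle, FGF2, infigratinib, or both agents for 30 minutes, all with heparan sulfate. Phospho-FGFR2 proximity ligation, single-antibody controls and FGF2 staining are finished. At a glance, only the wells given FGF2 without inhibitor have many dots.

Dots like these form where the FGFR2 and phospho-FGFR antibodies bind close together, so their number tracks receptor phosphorylation. Cells that stimulate themselves should show dots in the vehicle wells and lose them with inhibitor.

A night without serum gives me a moment's pause. In cells accustomed to 10% serum, withdrawal can reduce their own FGF2 and conceal a loop while added ligand still works. The evidence is slim, and labs using other cells see loops persist, so anyone with serum-grown cells should check ligand and phosphorylation in both full and low serum. But this subline has lived in the same defined medium for two years. Nothing was withdrawn, and the slides already represent the culture I was asked about. I can analyze them as usual.

1. I will inspect the single-antibody controls first, to learn how many dots appear without a true antibody pair.
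2. I will image all wells with identical settings, choosing fields in the nuclear channel so that the dots cannot sway me.
3. I will divide puncta by nuclei for each field and average within each well.
4. I will confirm that added FGF2 raises the count and that infigratinib prevents the rise. That establishes that the assay reports FGFR activity.
5. I will compare vehicle with inhibitor alone. Any excess in the vehicle wells is the basal activity I am looking for.
6. I will read the FGF2 staining in wells without added ligand, to record whether the cells contain it.

If vehicle and inhibitor counts both sit near background, as they seem to, I will report no detectable autocrine FGFR2c activation in this subline's routine medium. If counting reveals an inhibitor-sensitive excess, neutralization and knockdown would be needed to assign it to the cells' own FGF2. Neither outcome calls for a serum arm, so I will start imaging.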